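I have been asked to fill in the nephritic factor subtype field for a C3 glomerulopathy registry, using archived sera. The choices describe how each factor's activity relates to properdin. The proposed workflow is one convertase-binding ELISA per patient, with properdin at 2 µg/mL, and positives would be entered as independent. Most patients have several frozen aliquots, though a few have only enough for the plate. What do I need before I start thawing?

The single properdin concentration is what catches my eye. It only partly suppresses binding, so most sera that stabilize convertase only under properdin blockade would pass and enter the registry as independent. Their antibodies perhaps compete with properdin. Checking function in whole serum alone would just turn them into negatives.

I need to reserve serum for two-step rabbit erythrocyte hemolysis, mixed 1:1 with normal serum, with and without Salp20 at 6.25 µg/mL of undiluted serum. I will read the unblocked arm at 30 and 40 minutes and the blocked arm at 50 and 60, each against its matching normal pool. Cutoffs will be healthy donor means plus three standard deviations, dropping outliers because healthy people can have this activity too.

Positive in both arms goes in as independent, blocked only as inhibited, and unblocked only as dependent. Spare material can go to a supporting properdin titration beside typed references. Where there is only enough for one ELISA, I will enter the binding result and mark the subtype undetermined.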